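How can genes do harm when nobody has induced them? I've been reading about a plasmid that lets E. coli import benzoate and attach it to coenzyme A. It can defeat cloning even without inducer, probably because slight expression and trace benzoate gradually lock up the cell's small stock of that cofactor.

Flies offer something similar. Neurons meant to be protected by the repressor Gal80 can still show activity of its target, Gal4, probably because the repressor is outnumbered. In each case the restraint is assumed complete, and enough seems to escape it to matter.

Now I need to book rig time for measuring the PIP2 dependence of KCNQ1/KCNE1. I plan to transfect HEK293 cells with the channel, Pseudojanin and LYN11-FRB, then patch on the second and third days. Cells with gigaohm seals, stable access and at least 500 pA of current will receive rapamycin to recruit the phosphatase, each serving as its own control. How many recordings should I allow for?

Counting only paired recordings presumes that my tool is harmless while it waits. Yet even slow consumption can run down a limited resource over days. The unrecruited phosphatase corresponds to the uninduced genes or the escaping Gal4, and PIP2 to coenzyme A. My ratios would miss any earlier loss, and my current threshold would discard the worst affected cells. More replicates would only make an underestimate more precise.

Pseudojanin with its anchor can wipe out most of this current before rapamycin. Since other labs' results are mixed, I'll schedule a baseline comparison first: channel only, dead enzyme plus anchor, active enzyme plus anchor, and active enzyme without anchor. At 10–25 cells each, that makes 40–100 recordings. I'll drop the current threshold, select by fluorescence, and measure current density two minutes after break-in. If active and dead groups match, I'll proceed to rapamycin with time-matched dead controls. If the active group is lower, I'll report the shortfall separately from any response of the current that remains.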